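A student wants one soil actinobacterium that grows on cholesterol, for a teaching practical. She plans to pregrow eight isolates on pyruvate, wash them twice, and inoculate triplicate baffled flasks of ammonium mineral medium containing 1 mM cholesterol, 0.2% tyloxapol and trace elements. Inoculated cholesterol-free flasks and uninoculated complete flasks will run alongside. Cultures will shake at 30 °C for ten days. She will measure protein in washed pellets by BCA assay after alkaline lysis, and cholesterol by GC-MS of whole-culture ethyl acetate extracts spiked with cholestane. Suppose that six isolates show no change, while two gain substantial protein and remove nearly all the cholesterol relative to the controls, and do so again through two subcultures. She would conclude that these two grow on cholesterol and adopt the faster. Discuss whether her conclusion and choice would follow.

Cholesterol can vanish from a culture medium without being consumed. It is poorly soluble and can precipitate, coat glass or associate with waxy actinobacterial envelopes. Here, however, the whole culture is extracted, so precipitated and cell-associated sterol should largely be recovered. Cholestane corrects for handling losses, and the uninoculated flasks account for adsorption to glass and spontaneous oxidation.

A more interesting possibility is transformation without nutrition. Many actinobacteria oxidise cholesterol to cholestenone, which would remove the cholesterol peak while leaving the carbon skeleton intact. Esterification could hide it similarly. Disappearance alone would therefore be weak evidence, but neither reaction supplies carbon for substantial new protein. The medium contains about 0.39 grams of cholesterol per litre, enough for a rough yield of 50 to 100 milligrams of protein per litre, which is readily measurable.

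That protein might instead come from tyloxapol, which is about five times more abundant by mass, or from residual pyruvate and stored reserves. The inoculated cholesterol-free flasks contain those same sources, however, and the gain is measured against them. Washing and two subcultures also make carryover implausible. Detergent use that occurs only when cholesterol is present is conceivable, but is a strained explanation for repeated growth accompanied by sterol depletion.

Lipid carried into the pellet could disturb the BCA assay, as could peroxide from cholesterol oxidase. Washing removes soluble interferents, and the six negative isolates show that cholesterol itself does not generate the signal. Some of the molecule may remain as steroid products, but growth on part of it still counts, and she is not claiming complete mineralisation.

Her conclusion would follow with high confidence, since the risk that sequestration, simple conversion or another carbon source explains both observations is small. Choosing the faster isolate is reasonable for a practical run under these conditions, and a close ranking would matter little because either would serve. She should go ahead as planned.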